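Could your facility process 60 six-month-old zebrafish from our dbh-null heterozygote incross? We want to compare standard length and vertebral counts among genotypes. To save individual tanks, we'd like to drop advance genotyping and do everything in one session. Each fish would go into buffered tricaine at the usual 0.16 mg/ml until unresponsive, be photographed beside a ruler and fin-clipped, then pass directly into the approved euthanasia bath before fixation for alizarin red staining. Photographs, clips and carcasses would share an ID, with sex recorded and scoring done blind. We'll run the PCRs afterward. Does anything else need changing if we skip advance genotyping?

Fish lacking dbh cannot make norepinephrine normally, so they could respond differently to tricaine or recover poorly from it. That would matter if they were being clipped and returned to tanks. Here each fish goes straight to euthanasia, and even one that succumbed early would provide the same length, skeleton and DNA. A few minutes of anesthesia cannot alter vertebral number or appreciably change standard length.

If the nulls turn out shorter or have different counts, the obvious alternative explanations are sex, rearing conditions and scorer expectation. Sex is recorded, scoring is blind, and siblings reared without knowledge of genotype have not been sorted into different tanks by it. The photograph precedes the clip, and standard length excludes the caudal fin anyway. Shared IDs keep measurements tied to genotypes, while clipping before fixation preserves good DNA for PCR.

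If the genotypes look alike, a small null group could be responsible. Sixty fish should yield about 15 nulls, 30 heterozygotes and 15 wild types, with fewer nulls if they survive poorly. That limits sensitivity to subtle differences and means the comparison describes fish that reached six months. Genotyping these same adults beforehand would neither restore missing nulls nor remove that selection, and the later PCRs will reveal the ratio just as well. It would mainly add another anesthetic exposure and the individual housing you want to avoid.

Skipping advance genotyping calls for no other changes, so all 60 can be processed in one session as you describe.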